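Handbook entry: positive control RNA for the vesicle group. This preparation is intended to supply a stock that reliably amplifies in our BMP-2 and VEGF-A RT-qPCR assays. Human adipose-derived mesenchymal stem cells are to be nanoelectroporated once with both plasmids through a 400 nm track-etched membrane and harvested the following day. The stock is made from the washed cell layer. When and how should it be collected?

1. Incubate the porated cells for 24 h at 37 °C, because cellular mRNA stays high beyond a day. The shorter 0 to 16 h collection applies when vesicles are the product, since their mRNA falls rapidly after about 8 h. This stock comes from the cells, so that fall does not affect it.
2. Discard the medium and wash the layer to remove serum and debris.
3. Lyse the cells at that 24 h harvest, prepare RNA as usual, and freeze it in single-use aliquots to avoid repeated thawing.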